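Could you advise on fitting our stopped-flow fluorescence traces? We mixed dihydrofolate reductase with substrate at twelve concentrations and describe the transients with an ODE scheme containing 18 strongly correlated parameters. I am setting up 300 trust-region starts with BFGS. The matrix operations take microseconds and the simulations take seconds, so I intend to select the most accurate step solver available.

I would choose the two-dimensional subspace solver. BFGS only estimates curvature, and a full exact solve probably follows its mistakes more faithfully, usually giving fewer successes for your simulation effort.

At each iteration, minimize gᵀp + ½pᵀBp inside the trust region, restricting step p to the span of gradient g and Newton direction −B⁺g. Here B⁺ is your BFGS matrix's pseudoinverse.

Experience varies, so try both on shared starts. Compare finishes within two negative log-likelihood units of the pooled best, in total and per gradient evaluation, and change if exact clearly wins.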